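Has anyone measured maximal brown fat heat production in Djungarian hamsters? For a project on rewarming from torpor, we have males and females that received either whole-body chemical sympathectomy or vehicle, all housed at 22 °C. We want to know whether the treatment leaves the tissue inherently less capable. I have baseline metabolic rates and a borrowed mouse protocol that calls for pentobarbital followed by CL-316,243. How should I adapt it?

The biggest change is to keep the hamsters awake. Although CL needs no nerves to activate fat, the response depends on the heart and lungs supplying more oxygen. Pentobarbital depresses both, and sympathectomized animals probably cannot make up the difference. A large apparent defect can therefore arise with normal tissue, even with identical dosing. Support comes from limited mouse work without a direct test of the mechanism, so pilot these mouse settings and confirm that your controls respond to CL.

1. Weigh each animal and put it in its own metabolic cage at thermoneutrality. Mice are tested at 33 °C, which may be too warm for hamsters.
2. Record during about 90 minutes of acclimation.
3. Inject saline to see what handling alone does. Let expenditure settle for one interval, chosen from pilot traces and used for every group.
4. Inject CL subcutaneously at 1 mg/kg and continue for about three hours.
5. Average energy expenditure (EE) across a shared window, initially 40–180 minutes, that avoids both injection spikes. Subtract the settled baseline.
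6. Fit `induced EE ~ treatment * sex + body mass`. Compare treatments within each sex and examine whether movement explains any difference.
7. Digest fresh brown fat with collagenase. Record steady oxygen consumption at baseline, then after adding CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM) in turn. Run the groups side by side and repeat with chambers swapped.
8. Report basal and basal-normalized rates. The latter show only responsiveness, so add depot mass, UCP1, and respiratory chain proteins.

If the animals respond poorly but all tissue results are normal, look outside brown fat.

Housing also matters. At 22 °C, controls can recruit brown fat through their nerves, creating a real difference that a few warm hours will not erase. To assess inherent capacity, rear both groups at thermoneutrality from birth, which means about 30 °C for mice.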